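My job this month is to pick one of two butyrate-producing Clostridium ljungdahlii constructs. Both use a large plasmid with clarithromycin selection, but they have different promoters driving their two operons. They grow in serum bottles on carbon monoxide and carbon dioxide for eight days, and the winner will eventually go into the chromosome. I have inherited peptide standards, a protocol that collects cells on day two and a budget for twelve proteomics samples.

Day two probably tells me how these strains start, but I need to know what enzyme they still have when growth ends. Two strains can look equal early and differ by stationary phase. Clarithromycin does not rule that out, since plasmid expression can fade under selection. It is tempting to avoid late changes as noise, yet they may be the very difference I am choosing on.

So I will first track density, pH and butyrate in pilot bottles and find each plateau. Six samples go to triplicates entering stationary phase, before density slips. I must replenish the headspace so that I do not mistake gas starvation for that point. The other six go to early exponential growth in the same cultures. If the budget is halved, I drop the early set, accepting that I could no longer tell fading from a weak start.

Both strains get identical antibiotic exposure, buffer and starting pH. The bottles must be large enough for two draws of 15–50 mL, with the bigger draw when cells are sparse. I will chill the samples, spin them at 4,000 × g for 10 minutes at 4 °C, keep the pellets at −80 °C and assay the supernatants.

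Against the standards, I will calculate nanograms of each enzyme per microgram of soluble protein. I need both operon subtotals as well as the total, in case one promoter lags. A native carbon-fixation enzyme provides a benchmark, although it may move too. Late abundance divided by early abundance gives retention, and anything clearly below one is fading. Low expression means checking for lost plasmid or deletions.

The case for this timing is slim, and using it for two plasmids in bottles is an extrapolation. Day-eight titers will be my check and will overrule the proteins if necessary. After integration, I will need to compare again.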